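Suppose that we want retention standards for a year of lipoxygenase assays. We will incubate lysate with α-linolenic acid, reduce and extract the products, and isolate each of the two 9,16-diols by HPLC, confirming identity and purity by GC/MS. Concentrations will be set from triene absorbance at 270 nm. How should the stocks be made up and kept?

Long storage gives any unstable component time to become something else. Refrigerated respiratory syncytial virus antigen, for example, can lose most of its surface protein's original shape within days.

Triene absorbance raises a comparable possibility here. Crude extracts can apparently retain a 15,16-epoxytriene, much more durable than leukotriene A4, which methanol slowly turns into an equal pair of 9-methoxy-16-hydroxy compounds. That reaction depends on the strained epoxide ring, however, and a triene alone is insufficient. Our vials will contain isolated, identified diols, which have no ring to open.

Methanol, the usual solvent for hydroxy fatty acids, is therefore suitable. Dissolve each diol in it, determine the concentration, and keep the stocks like any polyunsaturated standard, in tightly capped amber vials under argon at −80°C.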